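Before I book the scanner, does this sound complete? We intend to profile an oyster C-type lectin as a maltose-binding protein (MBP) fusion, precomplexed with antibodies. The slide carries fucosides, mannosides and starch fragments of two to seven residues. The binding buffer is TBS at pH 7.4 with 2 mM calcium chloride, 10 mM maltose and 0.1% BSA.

With a C-type lectin one first asks about calcium, and your 2 mM covers that. The weak point is that your blocking agent binds less tightly than some of the printed molecules it must outcompete. Even a huge excess can lose in that position, probably helped by the many simultaneous contacts between protein clusters and dense spots.

Your maltose may thus clear most tag binding yet leave MBP on starch fragments of three or more residues. The oyster lectin would seem to have a convincing chain-length preference.

Make one substitution: use 10 mM maltotriose, a roughly sixfold stronger competitor, for a 15-minute preincubation and for binding. I would also put 1 mM in all washes. This works in PBS, but TBS is untested, so include the tag alone at matching molarity, with the same antibodies, plus and minus maltotriose. Check that the longest fragments light up without it and go dark with it before you interpret the lectin's pattern.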